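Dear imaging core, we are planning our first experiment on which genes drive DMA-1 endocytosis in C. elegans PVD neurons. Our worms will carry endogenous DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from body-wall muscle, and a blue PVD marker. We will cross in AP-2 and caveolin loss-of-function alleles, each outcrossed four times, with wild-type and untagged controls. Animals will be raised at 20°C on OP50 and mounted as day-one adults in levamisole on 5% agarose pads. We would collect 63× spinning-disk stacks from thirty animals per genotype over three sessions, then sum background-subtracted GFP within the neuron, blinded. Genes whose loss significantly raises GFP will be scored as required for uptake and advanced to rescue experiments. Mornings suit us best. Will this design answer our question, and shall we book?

Green fluorescence within the PVD outline will come from nanobody bound at the surface plus internalised nanobody that has not yet been quenched or degraded. The fine dendrites are too thin for spinning-disk imaging to separate membrane from interior, and summing over the neuron merges the pools everywhere else.

Gut autofluorescence, free nanobody around the muscle and receptor-independent uptake could all add signal, but the blue mask and untagged animals should reveal their contribution. Outcrossing reduces the risk from background mutations, and levamisole exposure is shared across genotypes. None of these is likely to decide the outcome.

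The serious problem is the assumed direction of change. Blocking uptake could retain DMA-1 at the surface and raise GFP. However, the fluorophore is made outside the neuron, and endocytosis is how it accumulates inside. If wild-type neurons concentrate nanobody in bright vesicles over time, an uptake mutant could be dimmer or unchanged. The balance depends on acid quenching, degradation and nanobody supply, none of which is known here. Conversely, a mutant with normal uptake could be brighter because it makes more DMA-1, has a larger arbor or clears less nanobody through its coelomocytes. Rescue would reverse those effects too, so it would not correct the interpretation.

As written, the design very likely risks both missing real uptake genes and advancing irrelevant ones, so two changes should precede the full booking. First, scoring should rest on loss of internalised label relative to surface label. Adding an acid-tolerant red protein such as mCherry to the GFP nanobody would allow this, because surface receptor would show both colours while acidified compartments would appear as red-dominant puncta. Second, one morning should be booked as a pilot with wild-type, AP-2 and untagged animals, to establish that those puncta depend on the tag and to test whether they decline when AP-2 is impaired. The three full sessions should follow once that readout has been shown to respond.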